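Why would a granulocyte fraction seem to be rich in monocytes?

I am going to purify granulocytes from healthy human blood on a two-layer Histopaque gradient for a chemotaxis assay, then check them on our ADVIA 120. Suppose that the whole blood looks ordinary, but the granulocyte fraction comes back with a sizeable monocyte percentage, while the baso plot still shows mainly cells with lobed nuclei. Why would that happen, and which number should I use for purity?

That is the pattern produced when neutrophils are counted as monocytes. After Histopaque separation their peroxidase signal is weaker, and part of the population slides into the monocyte gate, even in a nearly pure preparation. Their position in the baso channel, which depends on nuclear features, stays the same.

The reason for the weaker signal is less settled. Most likely the cells let go of some myeloperoxidase while being isolated. It is also possible that taking away red cells and replacing the fluid impairs the stain with little enzyme lost. Your plots would not decide between these, and the response is the same for both.

Cytospin some of the fraction, apply a Pappenheim stain and count several hundred cells, or more to pin down a small monocyte contamination. People rely on this from experience with separated fractions, without a formal numerical comparison, and it works from appearance instead of enzyme activity. Keep the ADVIA's total for adjusting cell density, and report purity as the neutrophils on the slide divided by all leukocytes counted.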